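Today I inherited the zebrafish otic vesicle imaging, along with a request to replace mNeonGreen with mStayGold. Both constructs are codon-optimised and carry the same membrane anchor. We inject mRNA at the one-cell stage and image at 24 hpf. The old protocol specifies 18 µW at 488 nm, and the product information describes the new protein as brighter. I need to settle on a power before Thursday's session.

Ordinarily I would lower the power in line with purified brightness, but that overpredicts what embryos deliver. Here mStayGold only equals mNeonGreen, so I will keep 18 µW and expect slower bleaching. StayGold-E138D would need about 36 µW, and mBaoJin would also need more than 18. Since those figures reflect one confocal, I will check by co-injecting membrane mScarlet3 mRNA with each construct and comparing background-subtracted green/red ratios at identical settings. If they differ, I will divide 18 µW by mStayGold's brightness relative to mNeonGreen, keeping below saturation.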